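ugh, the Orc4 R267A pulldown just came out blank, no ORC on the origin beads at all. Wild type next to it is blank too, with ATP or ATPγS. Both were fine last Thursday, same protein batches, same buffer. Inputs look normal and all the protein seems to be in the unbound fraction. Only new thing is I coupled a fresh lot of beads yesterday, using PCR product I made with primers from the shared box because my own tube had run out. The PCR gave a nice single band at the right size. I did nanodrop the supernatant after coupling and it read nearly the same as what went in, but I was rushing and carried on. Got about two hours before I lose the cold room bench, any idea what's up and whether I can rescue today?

Your beads almost certainly have no DNA on them, most likely because the shared primer wasn't biotinylated. That gives a perfect PCR band but leaves the DNA in the supernatant, as you saw. Your proteins are probably fine.

1. Check the primer label or order sheet for a 5′ biotin now.
2. Look for Thursday's beads, leftover old PCR product or a labmate's biotinylated origin DNA. Ready-made beads are your best chance today.
3. If you find DNA, couple it for 20 to 30 minutes at room temperature in 1 M NaCl, 5 mM Tris and 0.5 mM EDTA. Confirm the supernatant reading drops, wash, and run just wild type and R267A. That should fit in two hours.
4. If the primer was biotinylated, suspect leftover primer occupying the beads, low coupling salt or a bad bead lot. Column-purify the product and test it on old and new beads. Compare supernatants on a gel, since free nucleotides can mask depletion on the NanoDrop.

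If there's no biotinylated DNA to hand, stop for today, because a new PCR plus coupling and pulldown won't fit. Keep unthawed protein frozen, order the primer, and couple overnight once you have product. Your unlabelled fragment is still good for a gel shift or as PCR template.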